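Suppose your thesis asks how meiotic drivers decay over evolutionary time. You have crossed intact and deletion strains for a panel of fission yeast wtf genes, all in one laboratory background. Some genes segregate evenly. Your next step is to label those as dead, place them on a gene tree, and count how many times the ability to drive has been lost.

Each loss on that tree assumes that nothing masked the driver. Yet ordinary crosses can convert a paralog into a matching antidote, even within one background. If both parents carry it, a working driver segregates evenly. So go back to both actual parents and sequence each target's nearest paralogs end to end, antidote-only copies first. Look for borrowed driver sequence, delete suspects in both parents, and cross again. We don't know how often this occurs. Before scoring any loss, also test one integrated copy against empty vector in a divergent isolate.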